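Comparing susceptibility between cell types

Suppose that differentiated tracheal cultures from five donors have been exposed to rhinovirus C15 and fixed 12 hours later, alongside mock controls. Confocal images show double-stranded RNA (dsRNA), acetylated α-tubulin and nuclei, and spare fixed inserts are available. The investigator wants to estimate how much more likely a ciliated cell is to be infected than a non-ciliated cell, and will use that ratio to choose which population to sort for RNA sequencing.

A ciliated cell infected with rhinovirus C can lose its apical acetylated tubulin within 12 hours while retaining the lineage transcription factor FOXJ1. Classifying by tufts therefore moves infected cells from the ciliated group into the non-ciliated group. This lowers the ratio's numerator and raises its denominator, and could send the wrong population for sequencing. Identity should come from FOXJ1.

Stain the spare inserts for dsRNA (J2, IgG2a, 1:1000), FOXJ1 (2A5, IgG1, 1:200) and nuclei. Both antibodies are from mouse, so use isotype-specific secondaries, and add directly conjugated anti-acetylated tubulin last. Set the FOXJ1 threshold by comparing tufted and untufted cells in each donor's mock culture. Acquire full-depth stacks at steps of 1 µm or less, and trace each dsRNA signal to its own nucleus in orthogonal views. Most signals are perinuclear, but some form a peripheral ring with the nucleus displaced apically.

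Classify infected and uninfected cells alike. Every FOXJ1-positive cell is ciliated, with its tubulin recorded separately as apical, dispersed or absent. Cells with neither FOXJ1 nor a tuft are non-ciliated. Clearly tufted cells without FOXJ1 are ciliated but flagged, and untraceable cells are listed apart. For each donor, calculate:

Risk ratio = (infected ciliated cells / all ciliated cells) ÷ (infected non-ciliated cells / all non-ciliated cells).

Repeat the calculation using tufts alone to see how far that criterion shifts the answer.

The evidence covers one genotype and few donors, mainly at 12 hours, and other laboratories report mixed results, so test it before sorting. Because immature cells also express FOXJ1, compare the share of FOXJ1-positive cells lacking tufts among infected cells, uninfected neighbors and mocks. An excess among infected cells, especially with dispersed tubulin, favors damage. Numerous infected cells with tufts but no FOXJ1 would cast doubt on the marker. Neither ratio includes cells already shed.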